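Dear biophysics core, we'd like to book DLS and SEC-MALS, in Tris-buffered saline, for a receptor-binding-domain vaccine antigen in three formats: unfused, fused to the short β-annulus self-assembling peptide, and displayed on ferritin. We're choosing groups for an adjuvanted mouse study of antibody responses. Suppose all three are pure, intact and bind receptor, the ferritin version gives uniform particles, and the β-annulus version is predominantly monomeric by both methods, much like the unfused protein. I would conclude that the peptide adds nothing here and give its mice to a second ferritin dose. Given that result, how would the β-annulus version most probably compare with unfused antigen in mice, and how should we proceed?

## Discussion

Purity, integrity and receptor binding make degradation or gross misfolding unlikely explanations for a monomeric result. SEC dilutes the sample and can dissociate weak assemblies or retain large ones. DLS involves no column and strongly favours large particles, so agreement between the methods would be good evidence that the fusion really is mostly monomeric in Tris-buffered saline at the tested concentration.

The antigen does not stay in that condition, however. It is mixed with adjuvant, deposited in tissue and captured on cell surfaces in lymph nodes. Ferritin is a stable cage throughout much of this journey, whereas β-annulus association is reversible and depends on concentration. Dilution after injection would oppose assembly, but adsorption to an adjuvant or confinement in a depot could raise the local concentration far above that in the cuvette. Complete capsids need not form, since small clusters can improve B cell receptor engagement. A minor assembled fraction could also contribute disproportionately, because multivalent antigen is preferentially retained and recognized.

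The peptide might additionally supply a helper T cell epitope, although its short length makes that a weaker argument. Either way, the measurements describe the stock solution and cannot establish that the peptide adds nothing in an animal. A second ferritin dose would refine a format already represented, while removing the only direct test of a scaffold that presents far less foreign protein to attract antibodies of its own.

On balance, the β-annulus version is more likely to give a stronger antibody response than unfused antigen than the sizing result suggests, and an improvement is the tentative expectation. Confidence is modest, and the size of any gain will probably depend on the adjuvant. The booking should go ahead as quality control, and the β-annulus group should keep its mice, with all three formats compared at equal molar doses of receptor-binding domain in the same adjuvant.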